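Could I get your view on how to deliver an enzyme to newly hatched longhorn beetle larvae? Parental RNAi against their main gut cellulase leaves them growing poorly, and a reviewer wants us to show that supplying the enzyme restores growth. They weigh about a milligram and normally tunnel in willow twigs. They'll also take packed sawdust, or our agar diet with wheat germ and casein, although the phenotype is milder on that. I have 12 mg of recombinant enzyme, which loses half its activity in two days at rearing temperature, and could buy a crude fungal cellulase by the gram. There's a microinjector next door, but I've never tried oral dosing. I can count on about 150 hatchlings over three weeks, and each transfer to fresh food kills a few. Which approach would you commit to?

I'd put the recombinant enzyme in packed sawdust, where your phenotype is stronger, and top it up without moving the larvae. Oral dosing risks injuring them, and crude cellulase brings other enzymes and sugars, so keep that, dialysed, as a fallback.

House them singly in about 50 mg of sawdust:

- 40 knockdown larvae get active enzyme.
- 40 knockdown larvae get heat-inactivated enzyme.
- 25 knockdown larvae get the same mass of BSA.
- 25 knockdown larvae get buffer.
- 20 control RNAi larvae get buffer.

On sawdust, even a little accessible protein may help poor digesters, so plan for inactivated enzyme to rescue partly. BSA versus buffer checks whether that applies here, while active versus inactivated measures catalysis.

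Start with 10 µg in 5 µL beside each larva every two days, from frozen aliquots, and weigh at day 14. That uses 5.6 mg across both enzyme groups. Randomise each day's hatch across treatments and ventilate the tubes against mould. First check that the enzyme stays active on your sawdust, since willow tannins can inhibit it, and prewash the sawdust if needed.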